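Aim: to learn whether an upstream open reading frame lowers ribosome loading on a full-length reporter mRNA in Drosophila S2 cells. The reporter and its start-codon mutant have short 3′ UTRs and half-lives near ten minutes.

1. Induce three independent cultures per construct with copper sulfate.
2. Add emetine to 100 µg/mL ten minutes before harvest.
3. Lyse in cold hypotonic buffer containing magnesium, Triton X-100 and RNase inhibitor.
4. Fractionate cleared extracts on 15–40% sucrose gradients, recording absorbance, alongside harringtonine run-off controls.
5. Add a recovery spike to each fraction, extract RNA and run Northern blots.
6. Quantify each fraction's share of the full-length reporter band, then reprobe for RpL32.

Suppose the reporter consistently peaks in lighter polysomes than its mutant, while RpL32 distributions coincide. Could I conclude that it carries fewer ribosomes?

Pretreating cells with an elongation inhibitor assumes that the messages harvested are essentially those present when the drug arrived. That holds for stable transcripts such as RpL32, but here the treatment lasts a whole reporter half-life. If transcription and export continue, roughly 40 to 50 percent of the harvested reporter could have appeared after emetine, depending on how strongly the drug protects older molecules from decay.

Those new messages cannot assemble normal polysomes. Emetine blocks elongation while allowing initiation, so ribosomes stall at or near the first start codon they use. Would that separate two constructs that were really loaded alike? It could if one turned over much faster, because more of its pool would then be new and lightly loaded. Here both half-lives are near ten minutes, so the new share should be similar. Whichever start codon those messages use, they should collect around the monosome region. The polysome peaks come mainly from messages already being translated when emetine arrived, and the drug holds those ribosomes in place. Turnover is therefore a poor explanation for a consistent difference between the peaks.

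The other alternatives are covered. Only the full-length band is scored, so substantially shortened decay products are not counted. The spike corrects for uneven recovery, harringtonine run-off tests whether sedimentation reflects translation, and matching RpL32 profiles show that the cultures and gradients are comparable.

I would run the experiment as written, with 100 µg/mL emetine for ten minutes. If the reporter peaks in lighter polysomes in all three cultures, you can conclude that it carries fewer ribosomes than its mutant.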